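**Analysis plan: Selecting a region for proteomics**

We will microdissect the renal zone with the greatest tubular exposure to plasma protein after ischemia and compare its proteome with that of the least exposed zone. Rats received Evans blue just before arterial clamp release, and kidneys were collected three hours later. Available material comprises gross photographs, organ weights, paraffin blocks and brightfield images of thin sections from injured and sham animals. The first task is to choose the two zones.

Zones will be ranked by albumin immunohistochemistry. Ranking by blueness could direct dissection toward congested vessels, because thin sections show dye in newly arrived blood while leaked dye can remain unseen.

After peroxidase quenching and checking no-primary controls, we will calculate 100 × positive tubules / tubules examined for each zone. Luminal or diffuse cytoplasmic staining will count, whereas vessel contents and reabsorption droplets will not. Gross color will corroborate overall leak. Areas lacking blue blood on adjacent unstained sections will be flagged as possibly unperfused and excluded from the low-exposure reference.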